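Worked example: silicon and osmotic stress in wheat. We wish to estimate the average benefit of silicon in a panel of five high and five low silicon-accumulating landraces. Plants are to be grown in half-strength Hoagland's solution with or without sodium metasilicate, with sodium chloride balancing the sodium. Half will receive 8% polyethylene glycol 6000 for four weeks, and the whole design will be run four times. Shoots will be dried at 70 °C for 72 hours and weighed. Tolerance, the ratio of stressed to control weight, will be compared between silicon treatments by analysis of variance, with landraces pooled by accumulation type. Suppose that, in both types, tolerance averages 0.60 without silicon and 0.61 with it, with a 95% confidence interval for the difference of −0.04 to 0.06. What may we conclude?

Stressed plants reached 60% of their control weight without silicon and 61% with it. The estimated gain is therefore one percentage point, and the confidence interval runs from a loss of four points to a gain of six. That interval includes zero, and it also limits how large a benefit could plausibly have been missed. Stress removed 40 points of growth, so even the upper limit would restore only about 15% of the loss.

One might wonder whether pooling has concealed landraces that gain from silicon alongside others that lose. That would matter if the aim were to select responsive lines. The stated aim, however, is the average benefit across this panel, and gains offset by losses still amount to an average near zero. Nor is one accumulation type cancelling the other, since high and low accumulators gave the same means.

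The comparison suits the question. Sodium was balanced, the design was run four times, and each ratio compares stressed plants with their own controls, so it measures protection against stress separately from any general effect on growth.

We may conclude that silicon gave no detectable average improvement in osmotic stress tolerance in this panel under these conditions, with the same result in both accumulation types. The best estimate is a gain of 0.01 in the tolerance ratio, and an average gain above about 0.06 is unlikely.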